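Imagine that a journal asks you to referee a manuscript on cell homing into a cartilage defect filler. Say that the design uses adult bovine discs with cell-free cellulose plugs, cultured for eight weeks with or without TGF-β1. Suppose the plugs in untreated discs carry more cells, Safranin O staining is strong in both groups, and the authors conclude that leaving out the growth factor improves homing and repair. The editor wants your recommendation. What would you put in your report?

You should ask what happened to the articular surface. In this kind of culture, expect untreated discs to erode more and to have more cells on the implant, so the group being praised may be the one that is deteriorating. The Safranin O offers no reassurance, because it stays strong despite erosion, as does collagen II. Laboratories have had mixed results with the pattern, so have the authors examine their own sections.

First, request freshly fixed discs as a baseline, along with central sections that include the surface. Paraffin sections of 4 µm stained with hematoxylin and eosin will do.

Second, ask for two blinded scores per section. The surface gets zero if smooth, one if the lamina splendens is missing, two for moderate superficial erosion, and three if wholly lost. The plug gets zero for no cells, one for one to four, two for five to nineteen, and three for a confluent layer. Raw counts cover the cases in between.

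Third, have them compare those scores across animals within each treatment and time point. If counts follow erosion and cells trail from the surface, erosion is a likely confound. If the scores are unrelated, or plugs are populated next to intact surfaces, attention should turn to the cut edge and to direct effects of treatment.

Fourth, insist on seeing both scores unadjusted. You may be tempted to say that erosion released the cells and should be corrected away. That is only a possibility. TGF-β1 might instead slow cell movement or division, and a correction could bury that effect.

Finally, the word "repair" needs support. Ask for a separate count of cells inside the plug, and for collagen I staining to reveal fibrous tissue.

Recommend major revision, and tell the editor that if erosion differs between the groups, the authors must drop any homing claim that rests on counts alone.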